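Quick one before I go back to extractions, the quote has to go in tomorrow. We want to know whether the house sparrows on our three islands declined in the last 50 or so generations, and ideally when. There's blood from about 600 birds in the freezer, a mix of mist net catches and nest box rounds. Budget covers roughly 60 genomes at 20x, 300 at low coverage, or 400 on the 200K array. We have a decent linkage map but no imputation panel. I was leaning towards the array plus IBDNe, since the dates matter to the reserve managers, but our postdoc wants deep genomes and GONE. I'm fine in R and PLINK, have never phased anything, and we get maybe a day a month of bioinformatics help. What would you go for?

I'd order the array for 400 birds and analyse it with GONE. It takes unphased PLINK files, uses your linkage map and covers the last 50 generations well. IBDNe needs phasing and careful segment calling, so keep it as a later check. Deep genomes leave only 20 birds per island, and win mainly if the array is poorly polymorphic in your populations. Low coverage needs more support than you have.

1. Choose about 130 birds per island from a narrow span of years. Favour netted adults and take at most one chick per nest, because oversampled families mimic a recent decline.
2. Include about ten duplicates in the 400 to measure error, and check that the quote covers genotype calling.
3. Keep autosomal SNPs with call rates above 95%, and don't prune for LD before GONE.
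4. Check for migrants with PCA, then run each island separately. Immigration can also mimic a crash, so compare the default hc of 0.05 with 0.01, and try GONE2's structure option if exchange is substantial.
5. Rerun on subsets of birds and chromosomes to see how much the timing moves.

Tell the managers to expect a window for any decline, possibly a couple of decades wide. At roughly two years per generation, you'll be looking back about a century.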